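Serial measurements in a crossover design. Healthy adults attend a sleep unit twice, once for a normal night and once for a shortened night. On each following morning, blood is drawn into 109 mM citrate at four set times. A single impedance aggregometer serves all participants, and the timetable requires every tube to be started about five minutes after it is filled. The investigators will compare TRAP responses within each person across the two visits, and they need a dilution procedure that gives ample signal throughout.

A crossover design controls for differences between people, but every sample is still subject to the effects of its own handling. Here each tube is tested fresh, however late in the morning it is drawn, and that fact governs the diluent.

Calcium-supplemented saline is the natural candidate because citrate chelates calcium. Its advantage, however, belongs to blood that has rested. Five minutes after collection, expect it to produce a TRAP response about 30% smaller than it would at half an hour. Unsupplemented saline shows essentially no early deficit and so appears to come out ahead. With calcium, a tube that was held up could also read higher simply because it had waited, imitating an effect of sleep.

The procedure is as follows.

1. Define one draw-to-test interval for all samples at both visits, and record the interval achieved.
2. For the five-minute schedule, prepare 9.0 g/L NaCl (154 mM) and leave out calcium.
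3. Combine 300 µL of the warmed solution with 300 µL of blood, and incubate at 37 °C for three minutes.
4. Deliver 20 µL of 1 mM TRAP-6 (32 µM final), and measure the area under the curve for six minutes.
5. Compare visits using samples with matching intervals and the same diluent.

If the timetable can be rebuilt around a fixed rest of 30–120 minutes, that arrangement is preferable, and the diluent should then contain 3 mM CaCl₂. Any ADP measurement requires a 30-minute wait whichever solution is used.

The basis for the early ranking is narrow, and it may not hold with antiplatelet drugs, platelet disorders or low counts. Verify it before the first visit by dividing blood from several donors between the two diluents, at both the scheduled interval and 30 minutes. Calculate the mean paired difference and its confidence interval separately for each. This is especially important if delays drift beyond five minutes, since the point at which calcium takes the lead is unknown.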